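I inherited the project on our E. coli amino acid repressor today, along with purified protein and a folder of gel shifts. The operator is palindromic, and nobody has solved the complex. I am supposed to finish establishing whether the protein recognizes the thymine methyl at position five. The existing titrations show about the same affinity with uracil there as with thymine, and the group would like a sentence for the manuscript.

For now, I can write that the substitution barely affects affinity and that contact is unresolved. Going further assumes that both complexes have the same shape. If losing the methyl lets the repressor distort the DNA and win energy back, I could miss real recognition. The evidence for that is slender, so I need to check my own protein.

First, I will order T:A, U:A, C:G and 5-methyl-C:G versions, about 60 base pairs long so that I can footprint them. The cytosine pair matters most, since it tests the same methyl in another background. I will alter just one half-site and keep the other as a control.

Second, I will measure all four affinities in replicate. If weak complexes fall apart in the gel, I will use competition against the labeled reference.

Third, I will compare RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] with my replicate error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio means about 1 kcal/mol.

Fourth, I will label one end of one strand and run DNase I footprints on the thymine, uracil and methylcytosine duplexes, each alone and with saturating repressor. Matching gel mobility cannot exclude local distortion. I will read the free lanes first to see what the substitution itself does, confirm occupancy from protection of the untouched half-site, and then look for differences that require protein.

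Finally, I will weigh everything together. Methylcytosine rescue with a normal footprint supports recognition whatever uracil does. An altered uracil complex means that its Kd cannot give me the native contribution. No effect in either pair, with specific binding and matching footprints, makes an important contact unlikely. If neither cytosine duplex binds specifically, I cannot interpret the failed rescue.

My wording must stay cautious, because DNase I misses some rearrangements and a methyl can influence DNA shape without touching the protein.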